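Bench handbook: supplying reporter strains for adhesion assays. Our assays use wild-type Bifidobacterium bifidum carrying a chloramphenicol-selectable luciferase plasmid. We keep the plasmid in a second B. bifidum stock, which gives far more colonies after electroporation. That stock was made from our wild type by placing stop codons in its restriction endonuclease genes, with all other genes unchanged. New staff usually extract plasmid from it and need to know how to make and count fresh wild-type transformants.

Transformant colonies arise when plasmid enters a cell, escapes restriction and replicates. Methylation from an unrelated strain, even of the same species, can make the yield lower than with unmethylated DNA, so an unverified donor would be replaced with dam⁻ dcm⁻ E. coli. Our stock comes from the recipient itself and retains its methyltransferase and specificity genes. The usual routine is therefore correct.

1. Purify plasmid from the stock, because it supplies the wild type's own protective pattern.
2. Harvest wild-type cells at OD600 0.3–0.4, chill, wash twice in cold 10% glycerol and concentrate 75-fold. Washing removes salts that cause arcing.
3. Keep 100 µL on ice with 250 ng of plasmid for 15 minutes. Protected DNA needs only this modest dose.
4. Pulse for about 5 ms in a 1 mm cuvette, starting at 1.5 kV, to admit the DNA.
5. Recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C so that resistance develops, then select for two to three days.
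6. Divide colonies by the product of micrograms used and fraction plated, so that runs are comparable.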